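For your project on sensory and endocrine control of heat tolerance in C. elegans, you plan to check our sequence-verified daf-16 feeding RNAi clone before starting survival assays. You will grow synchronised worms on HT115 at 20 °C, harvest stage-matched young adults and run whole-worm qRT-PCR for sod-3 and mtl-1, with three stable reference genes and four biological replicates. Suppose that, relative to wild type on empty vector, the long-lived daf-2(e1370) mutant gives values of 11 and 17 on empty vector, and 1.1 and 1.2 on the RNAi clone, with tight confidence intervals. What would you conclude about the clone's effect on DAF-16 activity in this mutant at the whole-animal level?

On empty vector, the daf-2 mutant has 11 times the wild-type level of sod-3 and 17 times that of mtl-1. That fits reduced insulin-like signalling releasing DAF-16 to activate its targets. On the clone, those values fall to 1.1 and 1.2, drops of tenfold and about fourteenfold. For both genes, roughly 99 percent of the excess over wild type has gone.

Before crediting the knockdown, consider whether the two mutant cultures could have diverged for another reason. They share a genotype, a bacterial strain and a temperature, so diet and the temperature sensitivity of e1370 are poor explanations. Losing daf-16 can relieve the mutant's developmental delay, which would matter if you harvested by the clock, but you matched the worms by stage.

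Could the measurement have produced the drop? Three stable reference genes make a tenfold normalisation error implausible, and four biological replicates with tight intervals leave little room for chance. An unintended RNAi target is conceivable, but the insert is verified, and that accident would have to return two separate DAF-16 targets almost exactly to baseline. Other regulators also act on these genes, yet nothing here points to them.

Neurons deserve a thought, given your sensory project, because they generally respond poorly to feeding RNAi. Some DAF-16 activity could persist there while contributing little to whole-worm RNA. That would limit a claim about particular cells, but it does not undermine one about the animal in aggregate. Likewise, wild-type expression need not mean zero activity. Measuring daf-16 RNA itself would add little, since its targets are closer to the function you care about.

I would conclude that the clone strongly suppresses DAF-16 activity in this mutant, removing essentially all of the elevated whole-animal output reported by these two genes. I am very confident of that reading, and I would start the survival assays with the same feeding conditions and no further validation of the clone. Whether heat tolerance falls along with the transcripts is what those assays will tell you.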